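How can a count stay high when the thing you're counting is scarce?

Take innate lymphoid cells, counted in mice by a fluorescent lineage reporter. T cells carry that reporter too, and vastly outnumber them. Those with little surface receptor slip past exclusion and can dominate the tally, unless you also stain for CD5.

Or take a Staphylococcus aureus strain given to mice and recognized afterward by seven conserved genes. The animals' own bacteria can match at all seven. Every mouse may then score as colonized although the newcomer never took hold.

In both cases, bystanders meet the definition and prop up the number.

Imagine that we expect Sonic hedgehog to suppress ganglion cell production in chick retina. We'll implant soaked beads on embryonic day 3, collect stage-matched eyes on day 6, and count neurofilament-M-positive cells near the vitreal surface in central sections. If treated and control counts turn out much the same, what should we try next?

Once more, a single test decides membership, so whatever else passes it can hide a loss. Our bystanders are the precursors of every other neuronal class, which transiently make neurofilament-M and the RA4 antigen. Position and migrating shape leak like that T cell exclusion, because amacrine and horizontal precursors also head vitreally. We could wrongly declare the protein inactive.

You can screen out mice with resident bacteria, but every retina contains these precursors, so we need finer identification. Before raising the dose, recount using Islet1 at 1:50 or Hu C/D at 1:100, rejecting cells that stain for Prox1 at 1:5,000. And since this is day 6, when the first cholinergic amacrine cells are also Islet1-positive and Prox1-negative, reject choline acetyltransferase-positive cells as well, or cross-check with Brn3a.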